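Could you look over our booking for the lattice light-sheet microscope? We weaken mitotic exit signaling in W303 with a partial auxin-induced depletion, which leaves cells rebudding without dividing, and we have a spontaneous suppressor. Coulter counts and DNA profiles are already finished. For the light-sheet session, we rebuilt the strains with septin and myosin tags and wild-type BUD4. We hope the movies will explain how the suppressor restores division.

Bring both the BUD4-repaired and natively truncated strains, identically tagged, and repeat your other measurements on both. Repair can change suppression itself. In DMA2 overexpressors, it prevents hyperactive Tem1 from restoring division by cytometry, although septin clearance and proliferation still recover. Your suppressor may differ, so check directly.

For each allele, include control, depletion, suppressor and depletion plus suppressor, and verify that depletion still blocks cytokinesis. Keep separate scores for septin loss, ring closure, returning 1C cells and growth. Use each movie to explain only measurements from that same background.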